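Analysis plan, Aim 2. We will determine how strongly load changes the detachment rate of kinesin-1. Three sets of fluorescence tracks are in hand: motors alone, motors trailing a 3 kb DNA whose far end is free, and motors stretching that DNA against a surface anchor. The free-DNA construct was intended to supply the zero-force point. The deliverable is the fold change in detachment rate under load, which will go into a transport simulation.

A recorded run ends when the motor escapes the microtubule. Slowly diffusing DNA probably keeps detached motors close enough to rebind unseen, lengthening runs by roughly 35-50% despite negligible drag. Under tension, recoil instead exposes detachments as backward slips, which we will count. The free-DNA reference could therefore exaggerate how much load accelerates detachment. We will fit bare and free-DNA durations with one minimum cutoff, bootstrap their ratio, and report the fold change against both references. Evidence for rebinding is indirect, so we will check whether higher salt shrinks the ratio.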